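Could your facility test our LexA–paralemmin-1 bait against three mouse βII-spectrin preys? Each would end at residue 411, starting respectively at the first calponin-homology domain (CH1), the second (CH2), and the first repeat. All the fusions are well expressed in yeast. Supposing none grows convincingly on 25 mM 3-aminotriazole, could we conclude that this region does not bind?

Poor expression, the first thing most reviewers would ask about, is already excluded.

However, your design removes parts only in large blocks. An activity can stay hidden until its suppressor is separately removed. In enhancers, mutating one factor's sites can silence a reporter, yet also mutating a repressor's sites restores it, showing that the capacity was there throughout.

Your two longer preys retain the first helix of CH2, a probable mask, while the shortest discards CH2 and cuts away binding sequence with it. Three negatives would therefore wrongly dismiss a real partner.

We suggest adding a prey that begins inside CH2, at residue 185. Removing CH1 alone (169–411) gives barely detectable activity, but removing this helix as well (185–411) permits growth at 100 mM. We would compare that pair across 0–200 mM, with steps at 1, 2, 5 and 10 mM, before you conclude anything.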